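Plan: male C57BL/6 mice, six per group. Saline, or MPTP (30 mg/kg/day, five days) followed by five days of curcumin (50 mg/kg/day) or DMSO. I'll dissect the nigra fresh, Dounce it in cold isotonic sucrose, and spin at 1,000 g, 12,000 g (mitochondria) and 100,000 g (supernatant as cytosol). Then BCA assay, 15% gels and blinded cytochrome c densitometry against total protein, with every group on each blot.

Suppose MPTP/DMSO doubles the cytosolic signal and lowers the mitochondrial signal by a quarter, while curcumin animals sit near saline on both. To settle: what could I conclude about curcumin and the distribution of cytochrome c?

Your reading depends on how cytochrome c gets into the final supernatant, so I would first consider mitochondrial carry-over. Intact mitochondria pellet at 12,000 g, and membrane fragments that escape should come down at 100,000 g. To explain your result, contamination would have to survive both spins, add as much signal as the entire saline cytosol contains, and do so only in the MPTP/DMSO group. That is unlikely with this preparation.

The Dounce will also rupture some outer membranes, freeing soluble cytochrome c that no spin removes. This probably contributes to the saline baseline, but fresh tissue in cold isotonic sucrose limits it, and identical handling spreads it across groups. Injured mitochondria might break more readily, so some of the excess could arise during preparation, although that would still reflect damage that curcumin reduces. Probing the cytosol for COX IV and a soluble matrix protein such as citrate synthase would check for fragments and gross rupture, respectively.

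The sizes of the changes are also compatible. As a rough illustration, a mitochondrial-to-cytosolic split of 80:20 moving to 60:40 gives exactly your doubling and quarter loss. Equal protein loading doesn't provide a true mass balance, but opposite movements fit redistribution much better than a simple change in expression or mitochondrial number.

Provided the direct comparison of curcumin with DMSO holds up, you could conclude that curcumin given after MPTP largely normalises the distribution of cytochrome c in nigral tissue, consistent with reduced release from mitochondria. Because dosing follows the toxin, interference with MPTP activation is an unlikely explanation. The result applies to the whole dissected tissue at that time point, and doesn't establish which cells are involved, whether curcumin acts directly on mitochondria, or whether more dopaminergic neurons survive.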